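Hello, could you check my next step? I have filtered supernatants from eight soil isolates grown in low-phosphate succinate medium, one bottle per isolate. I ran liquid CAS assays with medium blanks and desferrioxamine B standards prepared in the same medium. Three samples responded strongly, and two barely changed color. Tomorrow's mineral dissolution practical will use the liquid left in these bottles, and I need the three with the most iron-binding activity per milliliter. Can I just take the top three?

These readings arise when chelators in the liquid pull iron away from the blue dye, lowering its absorbance at 630 nm. They therefore reflect what each bottle contains.

A single growth substrate causes trouble when such readings are used to judge what strains are capable of making. A good producer may make very little on succinate, so selecting strains calls for parallel cultures on glucose too. Your class, however, will use the very liquid you measured. What the bacteria might have made in another medium has no bearing on that choice, so go ahead.

1. Confirm that the color was stable and that the medium alone reads like water with the reagent.
2. Dilute and reread any sample beyond the linear range, matching the medium dilution in the blank and standards.
3. Calculate (blank − sample)/blank, convert it with your standard curve, and multiply by any dilution factor.
4. Take the three highest bottles.

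Desferrioxamine equivalents are semiquantitative, so if third and fourth place are close, either will do. You need no new cultures.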